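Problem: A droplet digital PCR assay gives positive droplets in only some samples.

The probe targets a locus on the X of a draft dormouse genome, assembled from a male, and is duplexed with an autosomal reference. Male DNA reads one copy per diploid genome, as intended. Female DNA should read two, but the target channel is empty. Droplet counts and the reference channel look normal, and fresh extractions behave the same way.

Likely cause: The target may be Y sequence filed under X. Even when an assembly has no Y entry, the donor's Y can end up in other chromosomes, sometimes in megabase stretches. Adjusting the annealing temperature cannot recover a template that females lack.

Diagnosis: Map genomic reads from about three animals of each sex and divide each animal's depth by its autosomal mean. Compare the sexes in windows across the locus and its flanks. Leave uncovered positions in, as they are the evidence you need. Females should have twice the male depth on X-specific sequence and equal depth on pseudoautosomal sequence. Less than about 30% of male depth marks candidate Y, however normal the X looks overall.

Confirm with endpoint PCR on several known males and females, including an autosomal control. Only males should give the target band. Do this even if reads are unavailable or the depth is borderline, because some real Y misses the threshold.

Remedy: Move the probe to a region where you have measured doubled female depth. Choosing another site from a relative's pseudoautosomal boundary risks the same failure.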